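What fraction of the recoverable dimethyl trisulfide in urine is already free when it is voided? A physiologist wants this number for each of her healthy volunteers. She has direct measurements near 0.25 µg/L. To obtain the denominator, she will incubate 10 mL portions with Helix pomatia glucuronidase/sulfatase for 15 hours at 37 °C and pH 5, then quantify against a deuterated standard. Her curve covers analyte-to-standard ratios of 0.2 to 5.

Let treatment turn concentration C into FC, making the desired fraction 1/F. With volume V and standard mass m, the digest gives the ratio FCV/m.

The molecule's lack of a conjugation site suggests F = 1 and m = CV. In practice, expect F near 16, far beyond her curve, where any flattening of response would inflate the fraction.

She should therefore add m = FCV = 40 ng after incubation, checking this tentative factor on several urines. Each fraction is then untreated divided by in-range treated concentration. The denominator includes material released or formed, since the precursors are unknown.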